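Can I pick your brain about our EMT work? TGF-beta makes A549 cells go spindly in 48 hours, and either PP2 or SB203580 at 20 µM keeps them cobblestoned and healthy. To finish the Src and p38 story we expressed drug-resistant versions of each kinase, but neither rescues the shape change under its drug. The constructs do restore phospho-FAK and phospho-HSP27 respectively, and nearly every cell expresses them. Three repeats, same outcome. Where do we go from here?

My best bet is that both drugs are inhibiting the TGF-beta type I receptor, ALK5, a known off-target of PP2 and SB203580 at this concentration. Your rescues look informative: signalling through each kinase is back in nearly every cell, yet the block remains, so inhibition of Src or p38 alone doesn't explain it.

I'd blot for C-terminal phospho-Smad2 (Ser465/467) and total Smad2 next. Pretreat for 30 to 60 minutes with each drug at 0.3, 1, 3, 10 and 20 µM, then give your usual TGF-beta for an hour. Include unstimulated cells, DMSO and 10 µM SB431542 as a positive control for receptor inhibition, plus your resistant cells at the top dose. Probe phospho-FAK and phospho-HSP27 in the same lysates and score shape in a parallel plate at 48 hours. Use FAK Tyr576/577 or Tyr925, since Tyr397 is mainly autophosphorylation.

If cells stay cobblestoned only at doses that reduce phospho-Smad2, receptor inhibition is the likely answer. SB203580 should suppress phospho-HSP27 by about 1 to 3 µM, so spindly cells at that dose would argue strongly against needing p38.

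Then test the kinases independently. For p38, try BIRB 796 at 0.1 to 0.5 µM and p38 alpha siRNA. For Src, use SU6656 at 1 to 2 µM alongside knockdown, remembering that SU6656 also hits Aurora kinases and that Yes and Fyn can compensate for Src loss. Avoid PP1, dasatinib and SB202190 as confirmation because they can also inhibit TGF-beta receptors. Measure E-cadherin and vimentin as well as shape.

If phospho-Smad2 is intact, check SERPINE1 induction for a block further downstream. Each drug could also be hitting another required kinase, such as a different Src family member for PP2 or CK1 for SB203580.

A failed rescue still allows Src or p38 to be required alongside the off-target. But if cleaner inhibition and knockdown both leave EMT intact, I'd drop that kinase from the story.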